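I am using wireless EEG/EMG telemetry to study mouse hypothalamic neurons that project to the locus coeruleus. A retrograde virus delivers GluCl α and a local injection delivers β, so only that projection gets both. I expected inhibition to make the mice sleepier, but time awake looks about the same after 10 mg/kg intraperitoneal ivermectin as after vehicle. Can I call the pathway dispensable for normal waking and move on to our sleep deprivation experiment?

You cannot call it dispensable yet. At 10 mg/kg, ivermectin itself can increase wakefulness and decrease NREM and REM sleep. That imitates the silencing of sleep-promoting cells, and it could cancel the sleepiness you expected. Restricting the channel to one projection does not restrict where the drug acts. I would proceed as follows.

1. Prepare controls with the same surgeries and transmitters, but express only β, which cannot form a working channel.
2. Record their baseline for 24 hours, then record at least 48 hours after each candidate dose. Begin at 5 mg/kg, since 2.5 mg/kg may be too weak even with both subunits. Discard any dose that moves wake, NREM or REM, and require confidence intervals that exclude changes the size of your expected effect.
3. Verify that the chosen dose silences the two-subunit neurons, using electrophysiology or c-Fos with a marker for those cells on the second day.
4. Give both groups vehicle first and ivermectin afterward, at the same circadian time, and record for four days. Analyze every light and dark phase separately, because an effect may take a day or more to emerge and occupy only one phase.
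5. For each state, calculate silencing effect = (ivermectin − vehicle) in two-subunit mice − (ivermectin − vehicle) in controls. Test the group × treatment interaction, accounting for repeated measurements within mice.
6. When you reach sleep deprivation, put ivermectin-treated controls through it too. Normal baseline sleep does not guarantee a normal rebound.

You can also give controls 10 mg/kg to learn how much the drug contributed to your existing recordings. No standard correction can replace that measurement.

The suggested doses rest on sparse evidence with propylene glycol as the vehicle. Repeat the dose checks whenever you change strain, route, vehicle, channel variant or cell type, and do not transfer these numbers to other chemogenetic ligands.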